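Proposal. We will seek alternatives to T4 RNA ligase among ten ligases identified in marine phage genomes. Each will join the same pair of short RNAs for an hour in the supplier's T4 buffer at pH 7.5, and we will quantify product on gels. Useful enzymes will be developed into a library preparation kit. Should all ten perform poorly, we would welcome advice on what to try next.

Review. Your newcomers will all be assessed in a medium developed for the incumbent. Performance can fall steeply away from an optimum, so such a test penalizes anything tuned differently. Small shifts can matter: a drug in an acid-resistant polymer may release well in standard intestinal test fluid, yet poorly less than one pH unit lower, probably crystallizing while trapped.

Your single buffer could err the other way, making capable ligases look feeble and sending you off to mine replacements.

I would try pH next. RNA polymerases mined from phage genomes can peak sharply near 6.5, so that standard T7 buffer understates them about two- to sixfold, and even 7.0 misses most of the improvement. Whether your ligases behave similarly is only a suspicion. A half-unit series from 6 to 9 should settle it, with two buffers compared at one pH to expose buffer effects. Better still, put pH 6.5 in 40 mM MES into the initial screen, before any enzyme is written off.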